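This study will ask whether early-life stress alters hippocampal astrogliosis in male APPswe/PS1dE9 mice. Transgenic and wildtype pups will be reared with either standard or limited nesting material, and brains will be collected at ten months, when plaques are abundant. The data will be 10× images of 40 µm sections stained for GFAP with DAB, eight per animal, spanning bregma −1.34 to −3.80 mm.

We will analyse two outcomes, because total GFAP coverage in plaque-bearing mice can lie below wildtype despite focal astrogliosis. Early-life stress can also lower wildtype coverage, leaving the genotypes with matching totals.

All groups will be stained together and coded for blind analysis. We will trace the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare. Total coverage will be the percentage of each outline that is positive at a single cohort-wide threshold on 8-bit images. Clustered coverage will be the percentage still positive once objects smaller than 1400 µm² are deleted from that mask. Both will be averaged within each animal and reported by region.

Because laboratories' results disagree, we will establish each outcome's direction in this cohort, repeating the analysis at three neighbouring thresholds and at 700, 1400 and 2800 µm². Should a direction change, we will inspect mask overlays and try correcting segmentation or staining before interpretation.

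If neither outcome differs, we will review plaque burden and sample size. A consistent clustered increase will count as evidence of focal astrogliosis even without a higher total.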